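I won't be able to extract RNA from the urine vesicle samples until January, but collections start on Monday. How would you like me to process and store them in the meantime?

Spin out the cells on the day of collection, freeze the supernatant at −80 °C, and isolate the vesicles in January. Vesicle RNA keeps well for months this way.

1. Collect 50 ml or so of midstream urine at a consistent time, ideally the second morning void. Keep it at 4 °C and aim to freeze it within four hours.
2. Dipstick a small portion for blood, protein, leucocytes and nitrite, and record the collection and freezing times.
3. Spin at 300 g for 10 minutes, transfer the supernatant, and spin that at 2,000 g for 15 minutes, both at 4 °C. This must happen before freezing, or burst cells will contaminate your vesicle RNA.
4. Divide the supernatant into single-use aliquots, usually 10 to 20 ml, in freezer-rated polypropylene tubes with 20% headspace. Save 1 ml separately for creatinine. You only need protease inhibitors if you also plan protein work.
5. Freeze upright at −80 °C. Avoid storing at −20 °C, where recovery is poorer.

In January, thaw quickly at 37 °C and vortex well. Don't simply spin out and discard any cloudy precipitate, because uromodulin traps vesicles. If a sizeable pellet forms during your clearing spin, treat it with DTT (200 mg/ml for 5 to 10 minutes at 37 °C), spin again and pool the supernatants. Mix your study groups across extraction batches.

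If freezer space is tight and your isolation method already works, you can instead isolate on collection day and freeze the vesicles in low-binding tubes, or lysed in 700 µl of QIAzol if that suits your kit. Lysis rules out particle counting and RNase treatment, so keep some intact. Use the same route for every sample.

Before Monday, run a volunteer's urine through the procedure and freeze several spare aliquots, so you can test the extraction without spending study samples.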